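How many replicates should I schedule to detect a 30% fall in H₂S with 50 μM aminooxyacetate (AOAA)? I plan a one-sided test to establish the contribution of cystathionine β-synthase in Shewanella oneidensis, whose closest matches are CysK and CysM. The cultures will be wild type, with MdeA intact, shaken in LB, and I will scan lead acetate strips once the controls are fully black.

Your calculation assumes that the drug touches only supply. If it also hinders removal, the difference can change sign. Plant physiologists meet such a spillover with streptomycin, which blocks chloroplast protein synthesis but also delays clearance of a protective pigment, possibly through indirect coupling.

Here, CysK and CysM are sulfide-consuming cysteine synthases, with the cofactor that AOAA attacks. Black strips and a one-sided test would hide an increase, however many replicates you ran, and you would report no effect.

Plan for a rise. Both this dose and cysK deletion increase H₂S in LB, so AOAA probably blocks that sink. Run a pilot with unsaturated control strips and methylene blue measurements normalized to density. Use its difference and variance to size a two-sided test, and schedule the cysK deletion and complemented strain alongside.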